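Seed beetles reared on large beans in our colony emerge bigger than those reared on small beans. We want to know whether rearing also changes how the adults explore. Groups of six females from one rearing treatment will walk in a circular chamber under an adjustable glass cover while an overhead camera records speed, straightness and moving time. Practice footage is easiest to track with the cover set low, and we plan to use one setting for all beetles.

Write a group's measured mean as M(h) = B + C(h), where B is unconfined behaviour and C is the distortion at height h. The difference between groups is then

M_large − M_small = (B_large − B_small) + (C_large − C_small).

A shared height cancels the last term only if both groups respond equally. Bigger beetles have less clearance, so they may not.

Filming one rearing group at two heights and subtracting removes B. Using independent replicates, calculate for each metric

d = (mean at lower height − mean at greater height) / the larger standard deviation.

Equal sensitivity predicts a slope near one when large-beetle d is regressed on small-beetle d across locomotor metrics. Check magnitudes too, taking 0.2 as small and 0.8 as large, and separate edge from centre because pooling can mask shifts. If lowering matters, keep the greater height.

Doing so costs little, because identity swaps mostly rearrange terms within a video's average. Analyse those averages, and verify a few by hand.

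The 3 mm recommended for Drosophila rests on one strain, so beetles need their own pilot.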